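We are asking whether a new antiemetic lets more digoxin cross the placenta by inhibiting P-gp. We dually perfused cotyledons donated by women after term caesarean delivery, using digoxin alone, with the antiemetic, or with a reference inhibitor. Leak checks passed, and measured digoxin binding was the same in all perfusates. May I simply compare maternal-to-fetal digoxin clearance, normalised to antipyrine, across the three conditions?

Yes, you may. Digoxin understates P-gp function in the mouse placenta, where gap junctions between two syncytial layers appear to carry it around the transporter, making paclitaxel the better choice. Your cotyledons are human and have one syncytial layer, with P-gp facing maternal blood, so that shortcut is absent.

Divide digoxin clearance by antipyrine clearance for each perfusion and compare conditions, treating each placenta as a replicate. Increased transfer with the antiemetic is consistent with inhibition. Judge its size against your reference inhibitor, since term placenta has relatively little P-gp.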